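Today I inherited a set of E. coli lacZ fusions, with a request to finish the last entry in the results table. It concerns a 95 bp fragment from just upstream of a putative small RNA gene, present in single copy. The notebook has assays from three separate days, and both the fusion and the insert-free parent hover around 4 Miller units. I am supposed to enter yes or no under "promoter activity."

Ordinarily I would subtract the parent, get zero and enter no, but that assumes these 95 bases leave the background untouched. They might interrupt a cryptic junction promoter or dampen read-through. If that removed a couple of units and a real promoter supplied a couple, I would see exactly these readings. A fourth day of assays would carry the same bias.

What I need is this very fragment, unable to initiate transcription. I will look for mapped starts and −10 elements on both strands, then swap the −7 thymine for adenine in each sigma-70 candidate, leaving the ends and regulator sites alone. If several face lacZ, I will mutate them separately and together, and use only the fully disabled version as zero.

Then I will assay everything alongside the parent and calculate intact minus fully disabled, adding the two standard errors in quadrature. A repeatable positive difference earns a yes, which I will check by in vitro transcription. No difference means nothing was detected from those sites.

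I cannot predict which way this fragment shifts the background, so today's entry is "unresolved."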